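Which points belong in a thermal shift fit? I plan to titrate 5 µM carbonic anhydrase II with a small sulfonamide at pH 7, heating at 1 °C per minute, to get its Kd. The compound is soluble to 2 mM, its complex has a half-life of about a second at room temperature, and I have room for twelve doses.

You're fitting an equilibrium model to a sample whose temperature is moving, so ask whether binding can keep pace. Some picomolar sulfonamides give a Tm that stays flat beyond 1:1, and including those points inflates Kd. The suspected reason is a complex that lasts too long to equilibrate during heating, and the workaround is to anchor the fit at one equivalent.

Yours passes through about sixty half-lives per degree, and will exchange faster still when warm, so that lag can't develop. Use all the points. Run a ligand-free control and a twofold dilution series down from about 500 µM, keep the solvent constant, and fit the whole curve with the ordinary ligand-depletion model.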